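## Buffer can hide a working enamel coating

On acid-etched bovine enamel, some phosphorylated or phosphonated peptide coatings guide ordered hydroxyapatite regrowth in commercial artificial saliva but give disordered mineral in a supersaturated remineralization buffer. After three days in that buffer, coated and uncoated surfaces both look disordered, so screening in it alone could make you discard a working coating. The buffer contains 2.58 mM CaCl2, 1.55 mM KH2PO4, 1 mg/L NaF, 180 mM NaCl and 50 mM Tris-HCl at pH 7.6.

One possible, untested explanation is that spontaneous calcium phosphate precipitation overwhelms the coating's ordering effect. Alternatively, the buffer may lack growth modifiers that saliva could supply, such as magnesium or polymers. Diluting the buffer is therefore not an established fix.

## Use artificial saliva for six days

1. Coat etched slices with 25 µM preassembled peptide for 12 hours. Include uncoated and unmodified-peptide controls, etched-only and sound enamel, and a known effective coating if available.
2. Incubate at 37 °C in commercial artificial saliva, replacing it daily. The Gladness product works, but whether other recipes do is not established.
3. Continue for six days. Effective coatings show early order at three days and compact, ordered layers at six.
4. Assess repair. Cross-sectional scanning electron microscopy and nanoindentation are a workable pair. Expect effective coatings to restore most of the lost hardness, with wide scatter, and controls almost none. Do not rely on hydroxyapatite diffraction peaks alone, because disordered deposits and etched enamel also produce them. Even an ineffective coating can raise calcium and phosphate uptake.

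## If you want to keep your buffer

Incubate coated and uncoated slices in both media for six days, then compare their cross-sections and hardness with etched-only enamel. If coated slices gain an ordered, hard layer in buffer and uncoated ones do not, keep the buffer for that coating. If this happens only in saliva, switch. If neither medium works, you need a known effective coating to tell a poor coating from a poor setup. This comparison shows which medium suits your coating, but not why.

## Where this applies

The contrast is known for two related peptides on bovine enamel in vitro. Artificial saliva also supports ordered regrowth on coated, extracted human teeth. Whether the contrast extends to other coatings, other buffers or longer buffer incubations is not established, nor is performance in the mouth.

A precipitating mixture remains appropriate for timing amorphous-to-crystalline conversion in solution.

To judge ordered repair, use artificial saliva, and do not reject a coating on buffer results alone. If yours still fails after six days in saliva while another succeeds alongside it, reject it for those conditions.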